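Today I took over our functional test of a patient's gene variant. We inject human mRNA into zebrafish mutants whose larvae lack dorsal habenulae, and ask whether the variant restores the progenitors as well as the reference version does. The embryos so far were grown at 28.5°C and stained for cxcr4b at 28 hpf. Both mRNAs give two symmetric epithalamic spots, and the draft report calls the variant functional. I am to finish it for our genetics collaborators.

Would an unrescued mutant have those spots too? It easily could. At 28 hpf they are mostly pineal projection neurons, and even healthy habenulae offer only a few left-sided cells, if any. An inactive variant could pass this test. I'll change the draft to say that the signal is probably pineal and rescue is undetermined.

Above all, I need embryos at about 36 hpf. I'll include uninjected mutants, both mRNA groups and stage-matched wild-type siblings. Support for the exact hour is slim, so essentially all those siblings must show habenular cxcr4b before I trust a negative.

I'll take dorsal confocal sections with fluorescent cxcr4b, HuC/D and nuclear staining, mark off the pineal by its anatomy, and score left and right habenulae independently. The retina will tell me whether the probe worked. Then I'll check brn3a at 48 hpf, keeping tectal signal out of the score.

I'll call it rescue only if both habenular markers recover relative to uninjected mutants. If the reference mRNA can't achieve that, this assay can't judge the variant.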